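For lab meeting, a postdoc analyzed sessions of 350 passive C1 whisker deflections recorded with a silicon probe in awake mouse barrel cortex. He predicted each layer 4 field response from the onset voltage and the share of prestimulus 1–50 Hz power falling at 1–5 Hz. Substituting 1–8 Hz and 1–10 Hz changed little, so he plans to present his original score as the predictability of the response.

These responses vary as the mouse moves between quiet and active waking, which alters power up to around 20 Hz. All three of his bands stay near the convention for anesthesia, so their agreement settles little. The best upper cutoff typically lies in the twenties and can reach 40 Hz. He should sweep it from 5 to at least 40 Hz in each recording, vary the lower cutoff too, choose by cross-validation within training trials, and present the held-out score with its band. His present figure could be about a third too low.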